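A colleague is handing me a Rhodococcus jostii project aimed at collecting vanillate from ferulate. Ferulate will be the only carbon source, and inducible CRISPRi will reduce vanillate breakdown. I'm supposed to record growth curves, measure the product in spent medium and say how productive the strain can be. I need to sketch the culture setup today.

Ordinarily I'd induce at inoculation, but that could sacrifice product. It does in Pseudomonas putida on p-coumarate, where pcaIJ knockdown (1K promoter, 0.25 mM IPTG) gives more β-ketoadipate and a lower growth-rate minimum when started in early exponential phase. The cause is uncertain, and Rhodococcus may differ.

So I'll induce replicates at inoculation or as growth begins, each with non-targeting controls. I'll compare density-matched rates for at least three doublings past the later dose, and yields once ferulate is exhausted. If either timing wins beyond the scatter, I'll keep it.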